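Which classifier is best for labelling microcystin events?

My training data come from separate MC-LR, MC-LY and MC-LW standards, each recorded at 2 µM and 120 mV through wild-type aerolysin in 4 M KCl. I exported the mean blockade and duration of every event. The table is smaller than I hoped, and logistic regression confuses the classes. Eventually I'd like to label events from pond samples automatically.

Most people would try a more flexible model, but it would probably learn overloading artefacts. Aerolysin traps microcystins so effectively that micromolar doses cause two-level, often persistent blockades. These distort mean depths and shrink your table by keeping the pore occupied.

Check the raw current, then rebuild the training set with about 50 nM MC-LR and no more than 25 nM MC-LY or MC-LW. Use 160 mV throughout, including for pond samples, so hydrophobic congeners exit sooner. Dilute further if steps remain, and train only on runs whose events have one level and clear.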